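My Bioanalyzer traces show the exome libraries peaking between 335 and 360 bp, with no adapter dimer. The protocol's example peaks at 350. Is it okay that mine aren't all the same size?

Yes, that's fine. Peaks from 335 to 360 bp are within about 4% of the protocol's example, which is normal variation from fragmentation and bead cleanup, and comparable to the Bioanalyzer's own sizing error. With no adapter dimer, there's no reason to repeat a cleanup or size selection.

Go ahead and pool them as planned. If these are final libraries, take the concentration from qPCR or Qubit, and the average size from a smear region covering the whole library rather than from the peak. For Qubit readings, the concentration in nM is ng/µL multiplied by 1,000,000, divided by 660 times the average length in bp, so 10 ng/µL at 350 bp is about 43 nM. If they're still awaiting capture, use the mass per library that the protocol specifies.

A size spread this small won't noticeably affect read balance, so accurate quantification and pipetting are where the care pays off. Dilute any concentrated libraries enough that you can pipette at least 2 µL of each.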